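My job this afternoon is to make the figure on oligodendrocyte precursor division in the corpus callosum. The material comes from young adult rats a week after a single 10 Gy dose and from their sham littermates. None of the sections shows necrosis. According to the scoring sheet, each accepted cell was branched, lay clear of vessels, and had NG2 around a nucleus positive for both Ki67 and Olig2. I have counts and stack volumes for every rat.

NG2 can appear on dividing microglia, and those cells usually keep their processes, even in tissue with no obvious injury. Since a week after 10 Gy brings something like an eightfold rise in dividing microglia in rats this age, shape and distance from vessels would not reassure me. With only NG2 and Ki67, I would need to restain with Iba1 and drop the positive cells before writing "precursors" on an axis.

But the sheet says that every accepted nucleus also had Olig2. That places the cell in the oligodendrocyte lineage and leaves microglia out. Olig2 and Ki67 are in the same nucleus, too, so a stray NG2+ process lying against a microglial cell would not have earned it a place in the count. An Iba1 correction has nothing to remove here.

I'll use the numbers as they stand, convert them to cells per cubic millimeter, and compare the groups with one point per rat. The legend will call them proliferating oligodendrocyte precursors and give the three markers.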